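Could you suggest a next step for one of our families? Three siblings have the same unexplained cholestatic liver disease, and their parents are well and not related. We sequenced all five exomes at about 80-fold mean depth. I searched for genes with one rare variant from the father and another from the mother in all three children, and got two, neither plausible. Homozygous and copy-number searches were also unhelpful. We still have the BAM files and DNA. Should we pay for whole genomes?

Reanalyze the exomes first. Your search needed both parents to be called correctly, and good average depth does not prevent a carrier from being labeled homozygous reference in repetitive sequence.

Rerun it with the parental conditions switched off and no gene panel, asking for two or more rare heterozygous coding or splice-region variants per gene, common to all three children. Then bring the parents back to phase and prioritize. Expect extra artifacts and pairs in cis.

Look hardest at newly appearing genes where one allele has a parent and the other has none. View that second site in all five BAMs, whatever its quality score, noting alternate reads, depth, strand balance and indels close by. A parent with the children's pattern is probably a carrier, unless unrelated samples show it too. A barely covered parent remains a possible carrier. Don't let one database homozygote beside a repeat put you off, either. Verify promising pairs by Sanger sequencing.

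Evidence on how often this helps is thin. You can gauge your own exposure by counting convincing shared variants lacking parental calls, inside and outside repeats.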